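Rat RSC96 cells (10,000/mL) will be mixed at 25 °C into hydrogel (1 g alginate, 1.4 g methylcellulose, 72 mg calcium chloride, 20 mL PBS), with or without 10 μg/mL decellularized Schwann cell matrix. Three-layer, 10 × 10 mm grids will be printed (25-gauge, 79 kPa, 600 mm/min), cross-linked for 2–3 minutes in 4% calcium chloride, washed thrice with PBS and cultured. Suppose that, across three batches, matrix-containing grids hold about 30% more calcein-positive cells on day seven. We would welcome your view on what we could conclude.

I first wonder whether the matrix could change the printing, so that those grids simply start with more cells. But 10 μg/mL is tiny beside roughly 120 mg/mL of alginate and methylcellulose. I can't see it altering the deposited volume by anything near 30%. Extrusion stress and calcium exposure, including some precipitation with phosphate, are shared by both groups.

Then I consider the sparse seeding. A grid of roughly 20–50 μL would start with only 200–500 cells, so a few microscope fields would give noisy counts. That favours counting through whole grids, but it would not systematically benefit the matrix group across three batches.

Could the matrix itself stain? Calcein AM needs esterase activity and an intact membrane to retain the dye, so a trace of decellularized material is unlikely to pass for live cells.

I would conclude that adding the matrix yields about 30% more live RSC96 cells at day seven in this printed hydrogel. The count alone does not say whether that comes from better survival, proliferation or retention, and it does not demonstrate improved Schwann cell function. A day-one count, a dead-cell stain and EdU labelling would help identify the mechanism.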